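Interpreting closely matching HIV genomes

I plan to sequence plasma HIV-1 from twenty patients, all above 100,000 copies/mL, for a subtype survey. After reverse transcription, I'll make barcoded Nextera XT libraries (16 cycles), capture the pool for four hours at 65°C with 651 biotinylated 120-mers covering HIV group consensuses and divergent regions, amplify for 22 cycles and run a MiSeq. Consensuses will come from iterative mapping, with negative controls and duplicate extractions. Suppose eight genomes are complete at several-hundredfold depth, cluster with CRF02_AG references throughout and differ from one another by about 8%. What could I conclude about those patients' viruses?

Let's ask what our handling could do to these sequences. The probes could favour fragments resembling themselves, but 120-mers tolerate considerable mismatch, and they only select fragments without rewriting them. We would expect serious bias to leave coverage gaps, whereas our genomes are complete. It might tip a few mixed sites within a patient.

Reverse transcription and 38 PCR cycles also introduce errors. With over 100,000 copies/mL, though, we should start from many templates, so scattered errors will rarely become the majority. An 8% difference means roughly 700 positions, far beyond what these steps could plausibly create.

Amplifying the captured pool could swap some barcodes between patients. That usually affects a small minority of reads, and contamination heavy enough to take over a consensus would give nearly identical genomes. Ours are well separated, and the negative controls and duplicate extractions provide a further check.

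We can conclude that these eight patients carry distinct CRF02_AG strains as their dominant viruses, with no sign of further intersubtype recombination, since the clustering holds throughout the genome. About 8% is ordinary diversity within that lineage and does not suggest a recent transmission cluster or a shared contaminant. The consensuses would not exclude minor coinfecting strains.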